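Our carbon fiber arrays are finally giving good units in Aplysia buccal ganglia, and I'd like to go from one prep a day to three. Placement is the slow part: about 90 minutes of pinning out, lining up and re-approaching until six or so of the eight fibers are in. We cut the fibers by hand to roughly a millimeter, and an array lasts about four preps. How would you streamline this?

I'd start with the fibers. Hand cutting leaves uneven, blunt tips that land at different times, and a millimeter of fiber buckles easily. Halving the free length roughly quadruples the buckling load.

- Trim against a depth stop under the microscope, to about 500 µm if that reaches your cells. If you need the length, support the bases with a little epoxy. If you calculate a safe length, assume a free tip (effective length factor K = 2), since skating or rolling can cut the buckling load up to eightfold. Redo any tip coating and check impedances afterward.
- Make three identical Sylgard dishes with a shallow ganglion pocket, marked pin positions and a locating stop on the stage. Align the array once, then pin the next prep while the current one records.
- Pin the sheath taut and, if you don't already, desheath over the target cells. Approach perpendicularly in 10 to 20 µm steps. Tips may or may not still slide on a well secured ganglion, so watch from the side for skating and bowing.
- Cap placement at 20 minutes or three approaches, since chasing the last fibers can dislodge good ones.

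Try this on one array first to confirm that your units stay as good. If fibers still bow, flame sharpening helps penetration, though it exposes more carbon and can reduce selectivity.

At three preps a day, you'll use about four arrays per five-day week, so build in batches and keep two spares. Rinse with distilled water straight after each prep, before salt and tissue dry on.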